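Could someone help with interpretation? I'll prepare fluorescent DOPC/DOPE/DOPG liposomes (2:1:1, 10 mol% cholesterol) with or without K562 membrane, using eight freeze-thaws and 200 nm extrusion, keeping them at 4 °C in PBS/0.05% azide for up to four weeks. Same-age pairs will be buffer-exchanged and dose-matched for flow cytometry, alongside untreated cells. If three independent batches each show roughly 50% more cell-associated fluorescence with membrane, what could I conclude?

The first thing to weigh is whether four weeks in the fridge could change the particles enough to create the difference. A 200 nm liposome contains roughly 350,000 lipids, so a stock near 1 mg/mL would hold about 2 × 10¹² particles per mL, each meeting others several times a second. Stability therefore depends on those encounters almost never sticking, and your composition favours that. About 22 mol% DOPG supplies negative charge, hydration repulsion persists even though PBS screens that charge over about a nanometre, and there is no calcium to bridge the bilayers. DOPE, at a similar fraction, is well below the level that would destabilise them, and the mixture stays fluid at 4 °C.

Membrane proteins could make the hybrids somewhat stickier, but to explain your result, aggregates would need to deliver an extra half of the entire control signal. That is unlikely in a charged, cold, preserved suspension. Your pairs are also matched for age, and a storage artefact should grow over the weeks, so a similar increase in young and old pairs would argue against it. A quick DLS reading at use would document this.

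Azide carryover could suppress energy-dependent uptake, but 0.05% is about 8 mM. Even a twentyfold exchange followed by tenfold dilution into medium leaves about 40 µM, well below the millimolar levels used to block endocytosis, and both groups get the same amount.

With doses matched by fluorescence, you could conclude that incorporating K562 membrane reproducibly increases liposome association with these cells by about 50% under your conditions, calculated after subtracting the untreated background. Storage is unlikely to change that reading. Call it cell association, since flow cytometry counts both bound and internalised label, and attribute it to the membrane material as a whole. Claiming internalisation would need surface quenching or imaging, and crediting proteins specifically would need a protease-treated or lipid-extract comparison.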